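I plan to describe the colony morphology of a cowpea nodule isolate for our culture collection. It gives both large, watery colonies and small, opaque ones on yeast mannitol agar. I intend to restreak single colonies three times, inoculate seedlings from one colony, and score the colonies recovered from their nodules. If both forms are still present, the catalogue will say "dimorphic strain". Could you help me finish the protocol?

Your protocol needs a separation step before it can support that entry. In soybean nodule isolates, two distinct bacteria can stay together through single-colony streaking and return together from nodules, even when one cannot nodulate alone. Neither a colony nor a nodule guarantees a single founder. The evidence comes from soybean, but you should not assume cowpea is exempt, so handle this isolate as a suspected mixture.

1. Try several dilute concentrations of sodium deoxycholate in buffer, and choose one that both colony types survive. Killing one would look just like successful purification.
2. Pick a single colony and restreak part of it as a control.
3. Divide the remainder between buffer with deoxycholate and plain buffer. Vortex both at maximum speed for five minutes. This dispersal is the essential addition. The detergent treatment has worked where streaking failed, although it has not been compared directly with vortexing alone.
4. Dilution-plate both suspensions and allow at least a week for slow growers.
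5. Replate several colonies of each type to see whether each produces only its own kind.
6. Compare their BOX-PCR DNA fingerprints, and confirm that the patterns are reproducible.

Stable types with clearly different fingerprints indicate a mixture, while stable types with matching fingerprints suggest variants of one strain. If plain buffer separates them, omit detergent in future. If a type disappears only with detergent, lower the concentration and repeat.

If colonies still give both types, dispersal may have failed, so enter "two colony types, purity unresolved". Reserve "dimorphic" for genetically matching forms that arise from one cell verified under the microscope. If the types breed true and differ genetically, identify and deposit them separately, and repeat any measurements made on the original culture.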